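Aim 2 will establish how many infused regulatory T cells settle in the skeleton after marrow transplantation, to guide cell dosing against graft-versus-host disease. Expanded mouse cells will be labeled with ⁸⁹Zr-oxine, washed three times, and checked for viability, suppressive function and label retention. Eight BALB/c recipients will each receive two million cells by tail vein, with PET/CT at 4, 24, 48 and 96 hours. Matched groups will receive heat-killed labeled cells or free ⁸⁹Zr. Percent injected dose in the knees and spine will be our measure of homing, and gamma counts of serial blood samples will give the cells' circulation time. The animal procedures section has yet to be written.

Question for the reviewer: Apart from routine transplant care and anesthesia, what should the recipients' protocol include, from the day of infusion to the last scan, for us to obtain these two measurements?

PET detects ⁸⁹Zr whether or not it remains inside a living T cell. Some infused cells will die over four days, and zirconium released from them binds avidly to bone mineral, particularly at growing ends of long bones and in vertebrae. The knees and spine are therefore where lost label would most resemble homing, and mouse PET cannot cleanly separate marrow from the surrounding bone. The likely error is an overestimate that grows with time and carries into the dosing decision.

Three washes should remove unincorporated label, and the viability and function checks address labeling damage. Neither these nor retention in culture can account for death after infusion. The control groups will reveal the problem but cannot supply a subtraction. Free ⁸⁹Zr arrives as a bolus, and heat-killed cells are likely to be cleared quickly by liver and spleen, whereas live cells release label at an unknown rate from different sites.

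Released zirconium therefore needs to be intercepted before it reaches bone. Deferoxamine binds it tightly, and the complex is rapidly excreted in urine. The drug enters cells poorly, so I expect it to leave intracellular label largely intact. It also clears quickly and is unlikely to recover much zirconium already in mineral, which makes a single dose or late treatment inadequate. Iron chelation can restrain lymphocyte proliferation, so the dose should be modest.

Blood counts have a related ambiguity. Label on plasma proteins or in the chelate would be counted as circulating cells, and could dominate once most cells have left the blood.

I recommend continuous deferoxamine from a primed subcutaneous osmotic pump, started before cell infusion and maintained through the 96-hour scan. Give the same regimen to both control groups, adding a few untreated free ⁸⁹Zr mice to confirm that it suppresses skeletal uptake. Spin each small serial blood sample, count the washed cells and plasma separately, and derive circulation time from the cell fraction. I am confident that skeletal uptake would be ambiguous without chelation, and reasonably confident that this regimen will remove most of the mineral signal.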